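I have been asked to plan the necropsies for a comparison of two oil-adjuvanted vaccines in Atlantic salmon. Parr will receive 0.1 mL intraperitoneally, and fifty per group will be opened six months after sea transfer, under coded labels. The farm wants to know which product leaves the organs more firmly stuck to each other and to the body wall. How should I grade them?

The obvious choice is the Speilberg scale, though it folds several kinds of lesion into one number. When a score registers one change only in the company of another, it undercounts the first. That happens in rainbow trout, where even plain bacterin produces pigment without adhesions, while the scale reserves pigment for grades 5–6. A trout safety assessment therefore needs separate scores, plus a search for fluid and microscopic fibrin.

Does anything I need depend on a second lesion? Organs stuck together are adhesions, which the scale grades directly, and salmon are the fish it was developed in. I would be using it for its intended job.

I will give each fish the standard 0–6 Speilberg grade, compare the groups with a rank test, and report which vaccine produces the more severe adhesions at that sampling.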